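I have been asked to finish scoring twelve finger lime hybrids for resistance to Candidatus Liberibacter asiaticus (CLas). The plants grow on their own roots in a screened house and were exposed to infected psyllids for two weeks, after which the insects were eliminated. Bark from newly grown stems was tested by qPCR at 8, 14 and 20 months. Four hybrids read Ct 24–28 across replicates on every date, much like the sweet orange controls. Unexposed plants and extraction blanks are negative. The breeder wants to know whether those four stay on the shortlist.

I will score the four hybrids as infected and recommend taking them off the shortlist.

Before dropping a plant on bark results, I need to ask where the bacterial DNA could have come from. I would hesitate if these were scions on infected rootstocks, or if they still carried an inoculum graft. Attached infected tissue can probably keep feeding bacteria into a resistant stem, and qPCR counts those cells whether they are alive or dead. A verdict then has to wait for leaves, forced regrowth and transmission tests.

These plants, however, are on their own roots, and their only source of bacteria was psyllids removed well over a year ago. Nothing attached could be supplying them. DNA left by two weeks of feeding would not keep giving strong signals in stems that grew afterward, so the bacteria must have multiplied in the plants themselves. The clean blanks and unexposed plants argue against contamination.

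The ordinary reading holds. I will report the Ct values by date beside the controls and continue monitoring the other eight.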